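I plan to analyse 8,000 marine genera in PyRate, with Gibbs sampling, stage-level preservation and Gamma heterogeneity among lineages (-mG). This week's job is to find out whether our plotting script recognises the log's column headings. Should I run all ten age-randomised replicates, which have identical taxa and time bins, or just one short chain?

Relying on one run would usually bother me, because it conceals whatever changes between runs. Membrane fusion assays have a comparable blind spot, replicating well yet changing when the fluorescent labels are swapped between vesicle populations. With this many genera, Gibbs sampling plus -mG can leave replicates looking settled at very different preservation rates, probably through poor mixing, whereas without -mG it closely matches Metropolis-Hastings.

That can mislead you only if your answer depends on the estimates, however, and yours depends on the headings. A stuck chain writes the same ones as a converged chain. Run one short chain with the options you listed, and give its log to the script.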